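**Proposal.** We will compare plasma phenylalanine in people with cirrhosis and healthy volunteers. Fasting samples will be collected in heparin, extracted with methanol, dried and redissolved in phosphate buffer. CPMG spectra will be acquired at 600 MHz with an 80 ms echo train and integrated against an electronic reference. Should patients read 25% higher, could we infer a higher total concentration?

**Review.** Relaxation filtering can distort a comparison when the groups differ in something large that binds the analyte, and albumin is often low in cirrhosis. In intact plasma, rapid protein binding both weakens and broadens phenylalanine's peaks. One would then multiply by about 1 + 0.567 × the excess width in Hz, after subtracting the protein-free width and a formate-based shim term.

That loss, however, requires protein in the tube during the echoes. Here the methanol step releases bound phenylalanine and removes the protein beforehand. A statistically sound increase would therefore support a higher total concentration in the patients. Integrate and compare the groups as proposed.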